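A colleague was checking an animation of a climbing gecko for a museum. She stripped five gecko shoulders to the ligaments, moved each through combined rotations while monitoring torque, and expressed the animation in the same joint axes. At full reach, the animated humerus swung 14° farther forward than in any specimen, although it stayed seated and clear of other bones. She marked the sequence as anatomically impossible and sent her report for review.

The measurements are careful, but the verdict should be withdrawn. Removing muscle frees a joint, yet a few dissected shoulders still do not bound what living geckos do. Individuals differ, gentle loading leaves the margins unexplored, and mounting can immobilise bones that normally move. Ordinary locomotion can pass cadaver limits by roughly 20°. Evidence for that figure is thin and comes from salamanders, so it cannot serve as a gecko tolerance.

The most useful revision is to compare the whole animated stride with bone poses from living, climbing geckos, ideally recorded by biplanar X-ray video.

Meanwhile, she should list each shoulder's forward limit, the other two rotations there, and the stopping torque. She should then set aside each specimen in turn and see how far it reaches beyond the remaining four. This shows individual variation, though it will miss any shortfall common to all five.

If the shoulders differ by something like 14°, the report should say that the reach exceeds the sampled range but remains possible, pending live recordings. Colliding bones, dislocation or an excess far beyond plausible variation would justify rejection.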